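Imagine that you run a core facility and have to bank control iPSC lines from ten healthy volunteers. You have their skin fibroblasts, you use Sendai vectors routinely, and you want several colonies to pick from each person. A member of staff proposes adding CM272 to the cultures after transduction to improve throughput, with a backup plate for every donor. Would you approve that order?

You should send it back, because both the main plates and the backups would produce no colonies. That is what CM272 does to human fibroblasts when it follows Sendai transduction. Your colleague is right that it can be an enhancer. With inducible lentivirus you get around three times the colonies, and with episomal plasmids you also gain. So if you want the drug, buy one of those systems, choosing plasmids when the bank must be free of integration. For a facility already running Sendai, keep the vector and cross CM272 off the order.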